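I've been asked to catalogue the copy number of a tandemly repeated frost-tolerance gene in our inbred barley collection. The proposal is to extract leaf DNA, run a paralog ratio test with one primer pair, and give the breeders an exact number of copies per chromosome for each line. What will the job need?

I'd only be counting copies that my primers can amplify. A variant in a binding site could remove one, leaving a tidy integer that passes my filters on every rerun. That undercount is known from a human beta-defensin assay in Europeans. I have no rate for barley, and no grounds to assume these primers escape it. The breeders need exact numbers, so I need several sites per copy. I'll mark provisional entries like "4 detected, 5 not excluded" and build the catalogue by multiplex ligation-dependent probe amplification (MLPA), calibrated with lines of known copy number.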